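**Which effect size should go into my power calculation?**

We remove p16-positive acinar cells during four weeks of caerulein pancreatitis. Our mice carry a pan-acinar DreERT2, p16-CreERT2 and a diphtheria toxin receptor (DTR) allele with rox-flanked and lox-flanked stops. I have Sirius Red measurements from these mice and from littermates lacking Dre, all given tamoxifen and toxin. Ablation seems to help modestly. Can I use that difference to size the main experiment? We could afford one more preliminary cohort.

**Best answer**

Normally you would use that difference, but yours may mix the benefit of ablation with damage that your controls escape. Dre removes one stop throughout the acinar lineage. If the remaining stop leaks slightly, weeks of toxin can kill p16-negative cells and add fibrosis. Acinar cells in your controls mostly retain both stops. You could therefore underestimate the benefit and breed too many mice.

Use the extra cohort to compare triple-allele mice with littermates carrying acinar DreERT2 and DTR, without p16-CreERT2. Give both groups identical tamoxifen, toxin and caerulein, since omitting either of the first two hides the damage.

Take the difference in means, d, and the pooled standard deviation, s, from that comparison. For 80% power at a two-sided 5% level, you need roughly 16 × (s/d)² mice per group. Halving d quadruples that number.

Report that the p16 knock-in and Cre effects are unmatched. The evidence for leak is thin and comes from liver, so check ahead in Dre-plus-DTR mice given tamoxifen but no caerulein, comparing cell death and collagen with and without toxin.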